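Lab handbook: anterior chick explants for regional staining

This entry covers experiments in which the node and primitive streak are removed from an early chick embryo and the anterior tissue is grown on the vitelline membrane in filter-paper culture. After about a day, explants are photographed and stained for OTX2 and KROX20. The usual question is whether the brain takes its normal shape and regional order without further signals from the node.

1. Record the stage, because explants cut before HH4 may lack KROX20.
2. Cut just ahead of the node and any axial mesendoderm, back along both sides of the streak past the neural plate, then diagonally outwards and backwards through the area opaca. Clear away excised tissue, yolk and saline.
3. **Push the sides into contact with an eyelash knife.** Left apart and loosely confined, the halves collide and protrude backwards, often placing OTX2 behind KROX20 for mechanical reasons.
4. **Burn a close ring of spots around the whole explant with a soldering iron at about 250°C.** A distant or partial barrier lets extraembryonic tissue spread. Always combine this with step 3.
5. Recheck contact, record orientation and incubate for about 24 hours. Expect a healed midline and OTX2 in front.
6. Co-stain for CHORDIN and analyse positives separately, because node tissue can remain or regenerate.
7. Include tightly confined intact embryos to check the barrier, and stage-matched explants with nodes to test the node's contribution.

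No burn distance or inversion rate is established, so pilot the spacing and film any reversals.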